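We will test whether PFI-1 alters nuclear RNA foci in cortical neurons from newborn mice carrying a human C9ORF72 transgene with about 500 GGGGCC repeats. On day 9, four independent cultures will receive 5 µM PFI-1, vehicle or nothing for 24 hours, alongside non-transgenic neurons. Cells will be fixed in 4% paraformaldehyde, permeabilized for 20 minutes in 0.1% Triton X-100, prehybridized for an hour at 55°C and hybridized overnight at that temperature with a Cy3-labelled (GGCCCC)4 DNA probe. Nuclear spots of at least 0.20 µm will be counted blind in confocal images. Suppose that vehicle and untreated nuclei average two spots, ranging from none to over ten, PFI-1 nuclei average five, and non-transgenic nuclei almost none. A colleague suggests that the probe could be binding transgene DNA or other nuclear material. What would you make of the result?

If this result turned out to be wrong, the likeliest blind spot would be the one your colleague raises. Non-transgenic neurons lack both the repeat RNA and the repeat DNA, so their clean nuclei cannot distinguish the two. PFI-1 acts on chromatin readers, and could conceivably make the transgene more accessible to the probe.

For that to explain your counts, however, the probe would have to enter a very GC-rich duplex in fixed cells. Your protocol has no DNA denaturation step, and 55°C is far below what such a duplex ordinarily needs to melt. Transcription might expose short stretches, but the numbers also fit DNA poorly. An integrated transgene should give a small, capped number of spots, typically one or two per nucleus. You see anywhere from none to over ten, and an average of five after treatment. Postmitotic neurons will not acquire extra transgene loci in 24 hours, whereas transcripts can readily vary in this way. Even one DNA spot appearing in every treated nucleus would not account for an increase of three.

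Binding to other nuclear material is also unlikely, since it should show up in non-transgenic neurons. The drug would have to create a new binding target to escape that control. That is remote, and treating some non-transgenic wells with PFI-1 would cover it.

I would read this as PFI-1 increasing detectable sense-strand repeat RNA foci about 2.5-fold, from two to five per nucleus, with no vehicle effect. An RNase-treated coverslip would be an easy confirmation for your colleague, and I would expect the spots to disappear with RNase and survive DNase. The counts alone do not tell you whether there is more repeat RNA or whether more of it has gathered into foci above your size threshold, so measure the transcript if you want to claim increased expression.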